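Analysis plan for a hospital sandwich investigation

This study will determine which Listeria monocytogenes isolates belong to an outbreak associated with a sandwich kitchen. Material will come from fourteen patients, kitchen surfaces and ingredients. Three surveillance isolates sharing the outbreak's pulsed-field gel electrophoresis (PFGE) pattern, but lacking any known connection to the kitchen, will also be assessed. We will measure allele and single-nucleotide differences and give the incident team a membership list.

Membership will rest on clade placement and epidemiology. An unlinked PFGE match can differ less from outbreak isolates than some do among themselves. It can fall inside their clade under core genome UPGMA, and minimum spanning trees can leave it indistinct. These effects are established for sequence type 5 under one scheme and software package, and we will treat them as possible here.

1. Sampling. We will sequence all patient isolates, the three candidates, further unrelated PFGE matches, an outgroup of the same sequence type and an initial fifty or so kitchen isolates to represent the source's diversity.

2. Allele calling. Core genome multilocus sequence typing will use summary (combined) or assembly-based calls. Assembly-free calls will not be used alone, because even neighbor joining can misplace an isolate with them.

3. Primary tree. We will apply neighbor joining, ignoring missing loci pairwise, and root on the outgroup. This algorithm does not assume equal evolutionary rates and can resolve a separation that UPGMA misses in identical data.

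4. Confirmation. Reads will be mapped to a closed outbreak genome. Regions containing three or more variants within 1,000 bp in any one genome will be filtered, and the remaining SNPs used for a bootstrapped maximum likelihood phylogeny. This step will run however convincing the small distances appear.

5. Discrepancies. We will tabulate the variants that separate each candidate from every clade member and inspect the underlying reads wherever methods differ.

6. Epidemiology. Meal records, admissions and ingredient traceback will be reviewed beside the trees. Supplier inquiries will cover all three candidates, since placement outside the clade leaves a common upstream supplier possible.

All three will be listed as pending until these steps are complete. We will then report as members those that lie within the whole-genome outbreak clade and have compatible exposure or traceback evidence.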